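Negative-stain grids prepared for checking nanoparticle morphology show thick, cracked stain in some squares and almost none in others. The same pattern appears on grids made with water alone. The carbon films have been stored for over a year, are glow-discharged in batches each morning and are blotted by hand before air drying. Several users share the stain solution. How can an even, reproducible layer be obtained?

My best bet is uneven wetting of the carbon, made worse by variable blotting. The water controls clear your nanoparticles, and old films tend to be hydrophobic, with the effect of glow discharge fading over the following hours.

Discharge a few grids at a time, carbon side up, and use them within 20 to 30 minutes. Start at 15 to 25 mA for 30 to 60 seconds in air at about 0.3 to 0.4 mbar. A water droplet should spread readily. If it beads, treat for longer, bearing in mind that too much breaks thin carbon.

Next, standardize the blotting, since leftover pools dry thick and crack. Apply 3 to 5 µL of sample for 60 seconds, blot from the edge, and touch the grid to two drops of water if your particles tolerate it. Touch it briefly to one drop of stain, blot, and hold it on a second for 20 to 30 seconds. Never let it dry between steps. Finally, touch the rim to filter paper for a consistent 2 to 3 seconds, leaving a faint sheen. Anticapillary tweezers stop trapped liquid from running back as it dries.

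The shared stain is less likely, as it usually causes crystals or specks when it deteriorates. Still, keep your own aliquot, such as 1 to 2% uranyl acetate stored in the dark, and pass it through a 0.22 µm filter before use.

To separate the causes, have one person stain duplicate water blanks on old grids discharged that morning, old grids discharged just beforehand, and freshly discharged new grids. If fresh discharge fixes it, timing was the problem, and if only the new grids work, replace the box. If all are patchy, check the discharger's glow and pressure, then try fresh stain and another person's blotting.

Some gradient across a grid is normal and useful, so several squares of thin, continuous stain count as success.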